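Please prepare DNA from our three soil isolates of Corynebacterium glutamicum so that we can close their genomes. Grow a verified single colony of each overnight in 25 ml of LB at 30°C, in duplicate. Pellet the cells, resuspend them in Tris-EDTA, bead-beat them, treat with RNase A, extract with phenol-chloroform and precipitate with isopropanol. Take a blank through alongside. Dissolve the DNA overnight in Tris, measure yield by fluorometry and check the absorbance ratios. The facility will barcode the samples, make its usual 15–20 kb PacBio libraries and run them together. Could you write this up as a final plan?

Closing these genomes depends on reads long enough to span the ribosomal operons and insertion sequences, so I need DNA that starts comfortably above the facility's 15–20 kb insert size. Yield doesn't worry me, since 25 ml of overnight culture should give plenty for a genome of about 3 Mb. Verified colonies and the blank deal reasonably with contamination, and three barcoded genomes this small should get ample coverage in one run.

The step I distrust is bead-beating. It is tempting because Corynebacterium has a tough wall coated in mycolic acids, but the force that breaks that wall also breaks the released chromosome. I think there is a high risk that much of the DNA would end up near or below 10 kb. Fluorometry and absorbance ratios would look just as good on short fragments, so I could send off apparently excellent samples that make poor libraries or leave repeats unresolved. A briefer beating might work, but I would have to tune it for each isolate.

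Enzymatic lysis avoids that damage. This species responds sluggishly to lysozyme, so I may lose some yield, but a long, concentrated treatment followed by detergent should release enough. Phenol-chloroform and isopropanol can stay, as both preserve long DNA when handled gently.

I'll grow the duplicate cultures as proposed and resuspend the pellets in Tris-EDTA, but replace the beads with 20 mg/ml lysozyme for two to three hours at 37°C, followed by 1% SDS and 0.2 mg/ml proteinase K at 55°C until the suspension clears. With the blank alongside, I'll treat with RNase A, extract by slow inversion using wide-bore tips, precipitate and dissolve overnight in Tris. After measuring yield and ratios, I'll have the DNA sized by pulsed-field electrophoresis and submit each isolate's better duplicate, provided most of it runs above 40 kb.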